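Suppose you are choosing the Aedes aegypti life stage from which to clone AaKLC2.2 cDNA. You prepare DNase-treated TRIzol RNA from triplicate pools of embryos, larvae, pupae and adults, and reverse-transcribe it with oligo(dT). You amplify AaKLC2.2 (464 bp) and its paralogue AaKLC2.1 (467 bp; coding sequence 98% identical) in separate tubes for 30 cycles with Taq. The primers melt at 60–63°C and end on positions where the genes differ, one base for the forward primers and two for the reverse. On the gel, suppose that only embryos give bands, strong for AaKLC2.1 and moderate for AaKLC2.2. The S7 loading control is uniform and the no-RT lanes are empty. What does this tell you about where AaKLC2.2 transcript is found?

The obvious reading is that AaKLC2.2 is transcribed in embryos and is absent or below detection in larvae, pupae and adults. Uniform S7 shows that every stage gave usable cDNA, and the empty no-RT lanes exclude genomic DNA as the source.

Could the moderate band really be AaKLC2.1, amplified by the wrong primers? The gel cannot separate 464 from 467 bp, so specificity rests on priming. For that to happen, Taq would have to extend both a forward primer with one 3′ mismatch and a reverse primer with two. It cannot proofread these away. A single terminal mismatch sometimes leaks, but a double one is extended very poorly, and because both events are needed to make an amplifiable product, the penalties multiply. At an ordinary annealing temperature, that should cost roughly a thousandfold or more, or ten cycles and upwards, leaving a trace at most after 30 cycles.

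A moderate band is well beyond that, so the first reading holds. AaKLC2.2 transcript is detected only in embryos, and embryo cDNA is the material to clone from.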